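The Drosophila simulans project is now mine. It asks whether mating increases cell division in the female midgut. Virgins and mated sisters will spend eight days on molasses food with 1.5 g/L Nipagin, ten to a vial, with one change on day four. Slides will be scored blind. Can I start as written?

Withholding mating also withholds offspring, so my controls lack something that works on their habitat. A control deprived of such upkeep may become stressed, and if stress moves the readout the same way as treatment, the contrast shrinks.

In D. melanogaster, virgin vials can develop microbial slime, probably because no larvae stir the food, and gut renewal then climbs. For simulans this is only a suspicion, but it could make me wrongly describe a species that doesn't respond to mating.

First I need to rule out slime in the controls. I'll keep trial vials of virgins at the intended density, temperature and schedule, and examine them daily for mucous film. Should any form, I'll try 3 g/L Nipagin in both groups, with equal solvent and fresh food every day or two. I'll begin once surfaces stay clean and survival and egg laying look normal.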